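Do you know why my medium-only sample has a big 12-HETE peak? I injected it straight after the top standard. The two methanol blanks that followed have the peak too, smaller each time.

It is almost certainly carryover from the top standard, given that the peak shrinks with each blank. 12-HETE is hydrophobic and lingers on the needle, valve and column. However, serum can contain plenty of platelet-derived 12-HETE, so part of that peak may be real if your medium includes it.

Run blanks until the peak disappears, then inject a fresh medium-only aliquot from a new vial. If it is clean, carryover explains everything. If a peak remains, extract water alongside medium with and without serum to find the source. For serum background, stick to one lot and subtract a matched cell-free control.

To prevent carryover, lengthen the needle wash and use a stronger solvent, such as equal parts isopropanol and acetonitrile. Hold the gradient at 95 to 100% organic for five to ten column volumes. If it persists, run a gradient without an injection after the top standard. A peak there points toward the column, while one seen only with injections suggests the needle, seat or rotor seal.

For the next batch, run standards from low to high, followed by enough blanks to get below 20% of your lowest standard's area, and drop the top standard if your samples never approach it. Reinject any low samples that followed high ones in this run.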